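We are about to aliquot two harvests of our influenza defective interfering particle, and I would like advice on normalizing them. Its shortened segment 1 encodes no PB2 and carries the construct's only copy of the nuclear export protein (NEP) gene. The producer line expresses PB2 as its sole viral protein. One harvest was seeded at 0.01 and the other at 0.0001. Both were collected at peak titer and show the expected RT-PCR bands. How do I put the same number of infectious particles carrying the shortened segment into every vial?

Normalize by plaque titer on your producer line, as you ordinarily would. That count becomes misleading when the cells supply everything the defective segment would otherwise contribute. Particles lacking the segment can then form plaques, and they probably accumulate after very low multiplicity seeding, leaving a normal titer with less interfering RNA.

Your shortened segment, however, is the only source of NEP, which the particles need to complete their growth cycle. A particle without that segment cannot propagate by itself at either multiplicity. Each plaque therefore requires the segment you want to count, and the different seeding levels call for no correction.

Titrate both harvests side by side in replicate, since individual plaque assays can vary by up to about half. Calculate each titer as the mean plaque count divided by the product of the plated volume and the dilution, expressed as a fraction. Divide your target plaque-forming units per vial by that titer to get the fill volume. Bring the vials to equal volume with the same buffer and freeze them together.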